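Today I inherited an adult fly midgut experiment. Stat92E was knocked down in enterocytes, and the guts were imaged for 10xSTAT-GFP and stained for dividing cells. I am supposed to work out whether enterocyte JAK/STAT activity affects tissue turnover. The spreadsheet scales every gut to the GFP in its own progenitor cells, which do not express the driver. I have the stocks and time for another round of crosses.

I can't assume those progenitors signal normally. Wing disc cells deprived of Stat92E make more Unpaired, enough to overactivate their neighbours and change their fate. Whether enterocytes also raise ligand output is something I must test, so I will measure upd, upd2 and upd3 transcripts against driver-only guts. I will also divide each cell type's GFP by that of the same type in those controls, since the spreadsheet would hide any progenitor increase. If ligand rises, I will repeat with truncated, ligand-trapping Dome and see whether progenitors stay nearer normal.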